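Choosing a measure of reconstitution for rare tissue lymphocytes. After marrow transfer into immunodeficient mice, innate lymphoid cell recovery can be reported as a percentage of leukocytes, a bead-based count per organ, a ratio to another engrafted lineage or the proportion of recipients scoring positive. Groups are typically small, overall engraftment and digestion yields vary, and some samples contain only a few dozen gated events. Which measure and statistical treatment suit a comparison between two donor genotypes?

Use the bead-based count of donor-derived ILCs per organ as the primary measure, with the mouse as the unit. Identify donor cells congenically and include untransplanted hosts, because background matters at a few dozen events. Beads do not correct digestion losses, so process the same lobes, balance genotypes across days and acquire as much of each sample as possible.

Analyse raw gated events by negative binomial regression, with genotype and experiment as predictors and the log of the fraction of organ acquired as an offset. This accommodates zeros and counting noise, which is about 20% at 25 events. Report the fold change and its 95% confidence interval, showing every mouse. With very small groups and no zeros, Welch's test on log counts is simpler and less prone to overconfidence. Use several donors per genotype, averaging by donor or fitting a donor random effect.

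A ratio to another donor lineage, such as splenic B cells, is the best secondary measure because it tests whether the defect exceeds differences in overall engraftment, provided that lineage is unaffected by genotype. Percentage of leukocytes buffers variable yield but shifts with T and B cell recovery. Reserve proportion positive for limiting dilution.

If engraftment variability still dominates, switch to competitive chimeras, where both genotypes share one host and one digest.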